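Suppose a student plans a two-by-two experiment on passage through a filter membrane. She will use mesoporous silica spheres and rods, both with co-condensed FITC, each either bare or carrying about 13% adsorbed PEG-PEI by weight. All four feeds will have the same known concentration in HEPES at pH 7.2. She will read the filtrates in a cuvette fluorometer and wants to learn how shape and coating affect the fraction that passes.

**1. If a coated filtrate gave a tenth of the signal of its bare counterpart, would that show that fewer particles passed?**

It would not. In this buffer, adsorbing PEG-PEI leaves such particles roughly 5 to 20 times less fluorescent, so equal passage could produce that reading. One might expect the newly positive surface to raise the local pH and enhance fluorescein emission, but the signal goes down. A calibration made with bare particles would mistake this lost brightness for material caught by the filter.

**2. Could she measure a correction factor for the spheres and apply it to the rods, given their equal polymer content?**

She could not rely on it. Both shapes become dimmer, but the extent can vary severalfold between formulations with the same loading. A borrowed factor could create an apparent effect of shape or hide a real one. She should measure all four separately at 1 mg/ml in 25 mM HEPES, pH 7.2, recording peak emission under 488 nm excitation.

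**3. How should she obtain the four fractions?**

She should keep some of each feed and serially dilute it in the filtration buffer, making four sets of standards. This is the step that matters most, since each set has the brightness of the particles it is used to measure.

Next she adds 0.3 ml of 10 M NaOH to 2.7 ml of each filtrate, standard and buffer blank, giving 1 M, and rocks them overnight to dissolve the silica. Whether this treatment evens out the formulations' signals is unknown, so she keeps all four curves. She reads everything in one session at 490 nm excitation and 520 nm emission.

Each concentration is (signal − blank)/slope, with the slope taken from the corresponding feed. Finally, she multiplies by filtrate volume and divides by the mass applied to obtain the fraction passed.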